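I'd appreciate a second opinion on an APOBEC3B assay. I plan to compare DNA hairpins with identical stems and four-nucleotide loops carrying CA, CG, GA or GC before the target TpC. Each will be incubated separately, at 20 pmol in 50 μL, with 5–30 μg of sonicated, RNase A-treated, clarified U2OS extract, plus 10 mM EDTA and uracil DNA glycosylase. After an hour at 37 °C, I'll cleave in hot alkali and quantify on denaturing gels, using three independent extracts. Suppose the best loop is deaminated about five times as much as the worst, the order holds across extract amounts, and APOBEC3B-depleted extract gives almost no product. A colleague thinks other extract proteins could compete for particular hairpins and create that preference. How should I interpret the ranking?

The loss of product on depletion ties the deamination to APOBEC3B, so the question is whether other proteins could hide enough of one hairpin to produce a fivefold difference.

If the enzyme liked all four equally, a competitor would have to withhold at least about 80% of the worst substrate, or 16 pmol, while largely sparing the best. For a 50 kDa protein binding one hairpin each, that is roughly 0.8 μg, or 16% of all the protein in your 5 μg reaction and about 3% at 30 μg. Even an abundant individual nucleic acid binding protein is usually around 1% of an extract or less. This one would also have to discriminate sharply between hairpins with identical stems that differ at only two loop positions. General DNA binders would affect all four much alike, and EDTA suppresses most nucleases that might selectively destroy one.

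Your titration points the same way. Sequestration should fade as the extract is reduced sixfold against a fixed amount of DNA, yet the order persists. Because the hairpins are incubated separately, they cannot compete with one another either.

Competition from extract proteins is therefore not a credible source of the ranking. Interpret it as APOBEC3B's own preference among these four-nucleotide loops: the two bases before the TpC influence deamination, with the best loop yielding about five times as much product as the worst under your conditions.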